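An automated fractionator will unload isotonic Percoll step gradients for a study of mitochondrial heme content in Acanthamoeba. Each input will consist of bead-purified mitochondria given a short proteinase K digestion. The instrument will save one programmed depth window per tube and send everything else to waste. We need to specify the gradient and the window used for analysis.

A window centred on 25%/35%, appropriate for untreated mitochondria, would send the main band to waste. Once briefly digested with proteinase K, these bead-purified organelles settle a step denser, although electron microscopy shows both membranes looking intact. We will place 50% Percoll below the 35% and 25% steps to retain them. Each tube will be inspected and its band depth measured before unloading starts, and low bands will not be flagged as damaged. The instrument will be set to save about 2 mL around that depth, with 35%/50% as the default.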